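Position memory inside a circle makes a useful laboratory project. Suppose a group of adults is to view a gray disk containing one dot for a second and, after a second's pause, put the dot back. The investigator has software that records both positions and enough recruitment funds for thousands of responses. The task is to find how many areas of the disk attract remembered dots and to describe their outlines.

An investigator who fits four prototypes, or attracting points, and announces four attractors has only recovered an assumption. Moving those points elsewhere leaves the number just as untested. When recalled positions are relayed between people, they collect in graded clusters toward a shape's edges and any vertices, and these outnumber the classic prototypes, which for a circle are the quadrant centers.

The appropriate method, serial reproduction, estimates the entire density.

1. Begin about 500 chains at uniformly random locations.
2. Present disk and dot for one second, pause for one second, and take the response with the disk randomly displaced.
3. Give that response to a person who has not served in that chain. Continue for about 20 rounds, and verify that the distribution is no longer changing.
4. Smooth the last round with a Gaussian kernel whose width is 0.025 of image size.

The peaks do not supply a validated number of attractors, since their count varies with smoothing and sample size. State the kernel and viewing conditions alongside any count, and present the map with the location, strength and elongation of every region.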